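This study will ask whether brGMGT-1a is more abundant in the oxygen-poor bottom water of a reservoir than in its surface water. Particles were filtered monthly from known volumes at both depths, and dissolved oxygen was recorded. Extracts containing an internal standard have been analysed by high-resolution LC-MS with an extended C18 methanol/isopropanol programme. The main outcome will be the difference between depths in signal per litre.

A hurried analysis could declare brGMGT-1a absent, or attribute the depth pattern of its isomer brGDGT-1b to it, by assuming that it elutes early as bridged isoprenoids do. Peak assignment will therefore precede any comparison with oxygen.

We will anchor each chromatogram on brGDGT-1a (m/z 1022.010) and search the next minute at m/z 1019.994, using tolerances near 3 ppm. We anticipate a split peak lagging the anchor by approximately 0.4 and 0.7 minutes. All other peaks at that mass will also be examined. Acceptance will require MS/MS showing that loss of a complete alkyl chain is suppressed.

Support for these lags is limited to marine samples under one set of conditions. We will determine local values and check distributions with a characterised brGMGT extract run in both normal and reversed phase.

Both verified peaks will be summed over their protonated, ammoniated and sodiated ions, then divided by internal standard area and filtered volume. Depths will be compared within each month, and the values will be reported as relative abundances.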